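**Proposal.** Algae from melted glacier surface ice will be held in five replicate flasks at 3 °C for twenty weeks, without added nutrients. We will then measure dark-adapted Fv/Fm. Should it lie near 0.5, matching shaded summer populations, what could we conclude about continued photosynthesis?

**Review.** Very little, because an indicator is standing in for a process that it doesn't test. Wherever function needs further steps, such indicators can outlast it and exaggerate success. Drug tests on liver flukes have this weakness: stillness is scored as killing, yet paralysed flukes can live for days.

Here the ratio shows photosystem II's potential, whereas the claim concerns sustained electron flow. You could credit idle cells with twenty weeks of activity.

After long incubation, these algae can give exactly your anticipated value with undetectable electron transport. Please add rapid light curves at the outset and every sampling, using nine 20-second steps that reach saturation for fresh material. Claim activity only where transport is measurable. Otherwise, limit the conclusion to the persistence of variable fluorescence.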